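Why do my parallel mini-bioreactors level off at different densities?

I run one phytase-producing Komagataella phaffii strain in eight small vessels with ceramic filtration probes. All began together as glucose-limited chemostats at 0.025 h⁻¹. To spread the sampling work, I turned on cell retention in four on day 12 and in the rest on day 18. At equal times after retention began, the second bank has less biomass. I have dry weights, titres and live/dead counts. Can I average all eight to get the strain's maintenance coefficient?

Keep the banks separate, because their different times in the chemostat may have changed the quantity you are measuring.

Both passed the usual five volume changes, but that rule only describes replacement of the medium. Nor does it help that a few extra generations leave little room for a mutant takeover. Cultures can look equally steady and still adapt differently to near-zero growth. In this yeast at your dilution rate, provisionally expect an extra week or so to bring up to about twice the maintenance, with lower viability and biomass yield.

1. Calculate volume changes as dilution rate times elapsed hours. Your banks had 7.2 and 10.8. Report these with the results.

2. Multiply dry weight by viable fraction at every time point. The probes retain dead cells too, so include death in your biomass balance.

3. Fit each vessel's biomass curve with qS = μ/YXS + mS + qP/YPS. Here qS and qP are glucose uptake and phytase production per viable biomass, μ is growth rate, mS is maintenance, and YXS and YPS are maximum biomass and product yields.

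4. Build a prediction from slow chemostats of the same strain. Regress qS − qP/YPS against μ across moving sets of three dilution rates, and use the parameters from the range where they settle.

5. Compare every vessel with it. With little production or death, viable biomass approaches D × CS/mS, where D is perfusion rate and CS is feed glucose concentration. Twice the maintenance means about half the plateau. Also check for cells in the filtrate and for feed errors, since bank and timing are confounded.

6. Next time, stagger the inoculations to spread the work. Set a minimum and maximum chemostat duration, confirm steady state, and switch every vessel at about seven volume changes.

The evidence is limited to one producing strain at one dilution rate, with no known mechanism or threshold. You can find your own window by replicating two or more durations, each represented in both banks.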